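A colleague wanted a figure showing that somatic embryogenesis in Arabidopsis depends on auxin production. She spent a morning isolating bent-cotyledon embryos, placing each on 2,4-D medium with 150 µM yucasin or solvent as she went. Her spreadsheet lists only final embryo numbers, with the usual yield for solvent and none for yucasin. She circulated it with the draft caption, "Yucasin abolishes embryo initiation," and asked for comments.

The caption is not yet supported, because nothing shows that the treated explants lived. They met yucasin immediately after isolation, which can be lethal to the whole batch. Her solvent plates show only that the dissection, medium and DMSO were tolerable.

She should look at any remaining plates or photographs for growth, or for bleached, arrested tissue. Without that evidence, the outcome is inconclusive.

The essential change is a one-day preculture. All explants should start on solid B5 with 2% sucrose and 4.5 µM 2,4-D, then move the next day to the same medium with yucasin or matched 0.1% DMSO. New embryo identity only becomes detectable about five days after that transfer. She should add 50 and 100 µM treatments, follow survival throughout, and base the figure on a dose that lowers yield while the tissue stays alive. What looks like abolition may prove to be a partial reduction.

Death after direct plating is thinly documented, so retaining one group on her original schedule would show whether it happens here.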